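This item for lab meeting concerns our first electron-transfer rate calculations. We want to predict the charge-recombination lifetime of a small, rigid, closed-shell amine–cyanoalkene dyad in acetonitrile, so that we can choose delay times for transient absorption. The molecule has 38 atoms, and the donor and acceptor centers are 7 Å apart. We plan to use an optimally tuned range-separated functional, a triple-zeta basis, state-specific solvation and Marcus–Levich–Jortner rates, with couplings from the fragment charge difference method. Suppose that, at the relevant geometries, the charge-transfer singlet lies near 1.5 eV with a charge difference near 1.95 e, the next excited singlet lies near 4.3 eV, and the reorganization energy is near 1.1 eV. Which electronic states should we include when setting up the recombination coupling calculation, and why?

The natural choice is the ground state and the charge-transfer singlet, since recombination connects those two. The question is whether anything in your dyad makes a third state necessary.

A locally excited singlet could mix with the charge-transfer state and contaminate a two-state coupling. Your next singlet, however, is 4.3 − 1.5 = 2.8 eV higher, far more than plausible couplings at 7 Å. The charge difference of 1.95 e, against an ideal 2 e, also indicates almost complete transfer. Bridge-mediated superexchange is already contained in the adiabatic wavefunctions, so it needs no explicit bridge states.

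Could recombination go through a triplet? Local triplets of a small amine or cyanoalkene should lie well above 1.5 eV. The charge-transfer triplet will be nearby, but spin–orbit coupling between states of the same orbital character is weak, and hyperfine mixing takes nanoseconds or longer. Taking 1.5 eV as the relaxed driving force, singlet recombination is only 1.5 − 1.1 = 0.4 eV into the inverted region. High-frequency vibrations readily absorb that excess, so the spin-allowed route should win. Triplets would not enter the singlet diabatization in any case.

Could the solvent or the method change the picture? Acetonitrile strongly stabilizes the ion pair, but your state-specific solvation accounts for that, and the tuned functional addresses spuriously low charge-transfer energies. Residual errors of a few tenths of an electronvolt could alter the rate, but cannot close the gap to the next singlet. Rigidity makes a folded conformer with different mixing unlikely, and the closed-shell ground state supplies a single final electronic state.

Include just the ground state and the lowest charge-transfer singlet, using the ordinary two-state fragment charge difference calculation at the relaxed charge-transfer geometry. I expect additional states to change the coupling very little, and I am highly confident in that choice.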